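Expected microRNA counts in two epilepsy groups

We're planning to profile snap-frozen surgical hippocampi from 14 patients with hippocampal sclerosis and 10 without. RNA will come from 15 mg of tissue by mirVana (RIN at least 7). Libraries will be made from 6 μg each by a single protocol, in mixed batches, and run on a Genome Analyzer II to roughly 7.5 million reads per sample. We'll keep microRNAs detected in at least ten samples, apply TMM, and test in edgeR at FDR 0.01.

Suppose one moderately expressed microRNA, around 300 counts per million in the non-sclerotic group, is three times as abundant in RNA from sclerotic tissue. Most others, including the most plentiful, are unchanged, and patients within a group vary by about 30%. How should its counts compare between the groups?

Its normalised counts should be about three times as high in the sclerotic group, at roughly 900 counts per million against 300. That is a log2 fold change near 1.6, and it should pass FDR 0.01 comfortably.

If all 7.5 million reads mapped to microRNAs, you would see about 6,750 reads per sclerotic sample and 2,250 per non-sclerotic sample. The real numbers will be lower in proportion to the mapping rate, but even at half that depth, counting noise is only about 2–3%. This is small beside the 30% variation between patients, and the microRNA will easily clear your detection filter.

Could library preparation or normalisation distort the ratio? Adapter ligation and PCR do favour some sequences, sometimes strongly, which matters when comparing one microRNA with another. Here you are comparing the same sequence across samples made by one protocol, so its capture efficiency cancels. To change the answer, a bias would have to track diagnosis, and mixed batches with good RNA in both groups leave little room for that. Normalisation could mislead if much of the profile shifted in one direction, but most microRNAs, including the dominant ones, are unchanged, which is the condition TMM needs. The extra 600 counts per million make up only 0.06% of the library, too little to displace anything else noticeably.

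With 30% variation and groups of 14 and 10, the standard error of the natural log ratio is roughly 0.3 × √(1/14 + 1/10), or 0.12. A threefold change is 1.10 on that scale, about nine standard errors from zero. Most non-sclerotic patients should fall around 200–400 counts per million and most sclerotic patients around 600–1,200, with little or no overlap, and the estimated fold change will probably lie between about 2.4 and 3.8.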